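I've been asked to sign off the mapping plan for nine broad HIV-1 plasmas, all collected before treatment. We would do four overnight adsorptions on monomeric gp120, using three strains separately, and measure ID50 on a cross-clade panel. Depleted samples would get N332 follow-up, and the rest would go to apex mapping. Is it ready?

That fork trusts a fragment to behave like the whole. Binding can fade when supporting neighbours are absent. I remember an EWS/FLI transcription factor mutant that barely works on a lone DNA repeat but works on the complete promoter, possibly with help from adjacent factors.

Our fragment is gp120. If antibodies want the trimer, or the virion's particular glycans, I'd send real N332 responses off to apex mapping.

So I can't drop N332 on weak depletion. Other groups' findings vary, and I need to see what our samples do. I'll put all nine on single and double supersite glycan knockouts and list the results beside adsorption. Where titers fall in more than three backgrounds, I'll believe the knockouts.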